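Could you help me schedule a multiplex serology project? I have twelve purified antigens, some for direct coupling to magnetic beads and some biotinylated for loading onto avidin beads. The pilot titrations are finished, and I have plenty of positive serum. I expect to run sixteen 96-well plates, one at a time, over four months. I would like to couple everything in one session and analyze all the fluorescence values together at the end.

Plan to end your coupling session by freezing the beads in single-run portions. Refrigeration suits uncoupled beads, but attached proteins can change within weeks, especially biotinylated ones. Some signals climb while others sink, which defeats a common plate correction. One freeze-thaw is generally well tolerated.

On coupling day, take up each blocked region in pH 7.4 PBS with 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. Count it and fill twenty tubes with 60,000 beads each, which gives 500 per well plus 25% excess. Move nineteen straight to −80°C, shielded from light, and refrigerate one.

A day later, test a thawed set beside the refrigerated set with a triplicate positive serum titration. Look for matching curves and a between-condition CV (100 × SD / mean) generally below 10%. Prepare any antigen that fails in smaller, fresh batches.

On assay days, thaw, resuspend and pool one tube per region, discarding leftovers. Include freshly thawed control serum and investigate movement either way for each antigen. That check matters because the six-month allowance for frozen beads comes from practice rather than formal stability data.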